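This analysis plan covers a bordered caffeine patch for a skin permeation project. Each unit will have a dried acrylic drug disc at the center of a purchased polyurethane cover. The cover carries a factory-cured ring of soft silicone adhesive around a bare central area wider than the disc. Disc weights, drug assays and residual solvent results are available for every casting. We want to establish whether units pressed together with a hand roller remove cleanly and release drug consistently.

Roll each disc onto the bare center of its cover as planned, keeping it inside the ring. The only bond being made is between acrylic adhesive and polyurethane.

A different process would be needed if silicone had to cover the drug layer. Previously cured gel holds weakly to acrylic and may be left on the skin, so it should then be applied uncured to the dry matrix and heated in place. Our silicone sits beside the disc and is already attached to its own support, so that weak interface never forms.

The analysis will therefore follow routine practice.

1. Select units at random from every casting, and peel them from a test surface at a fixed dwell time, angle and speed.
2. Report removal force and the proportion showing residue or disc separation.
3. Measure release from fresh units, correcting for sampled medium and dividing by the drug disc's area, since the border is not loaded with drug.
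4. Summarize the mean and spread by casting, and accept the assembly process if removal and release meet the limits agreed before testing.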